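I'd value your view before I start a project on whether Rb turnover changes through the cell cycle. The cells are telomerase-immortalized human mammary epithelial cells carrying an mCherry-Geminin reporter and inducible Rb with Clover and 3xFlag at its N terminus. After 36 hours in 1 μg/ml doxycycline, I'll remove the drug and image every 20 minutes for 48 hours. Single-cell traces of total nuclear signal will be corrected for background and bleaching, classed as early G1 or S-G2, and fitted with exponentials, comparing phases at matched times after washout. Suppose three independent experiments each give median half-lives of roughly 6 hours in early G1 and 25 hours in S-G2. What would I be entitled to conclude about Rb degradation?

Let's start with what makes a trace fall. We're measuring total nuclear signal, so growth doesn't dilute it, and bleaching is corrected. Provided each fit stays within one phase and avoids mitosis, the half-lives give loss rates of about 0.116 per hour in early G1 and 0.028 in S-G2.

Could leftover synthesis create that gap? Transgene mRNA lingers and Clover keeps maturing after washout, which flattens early traces. But we're comparing phases at matched times, so both have had equally long to shut down. To disguise a 6-hour half-life as 25 hours, synthesis would have to keep replacing about 9% of the pool every hour, selectively in S-G2. That is unlikely once a thorough washout has taken effect, although a smaller contribution could lengthen the absolute values.

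Next we should consider the tag, since a bulky N-terminal fusion could hide a degradation signal or introduce one. Yet the same fusion is present in both phases, and Clover is ordinarily stable, with no cell-cycle degron. A constant effect on turnover could shift the half-lives or compress their ratio, but it wouldn't create a phase difference. For that, the tag would need to confer its own cell-cycle regulation. Rb's changing phosphorylation and binding partners are a much more natural explanation, so we needn't hold the project for a second construct.

We could conclude that Rb turnover, as reported by this fusion, is cell-cycle regulated, with degradation roughly four times faster in early G1 than in S-G2. We'd quote 6 and 25 hours as approximate half-lives of the induced protein, with the latter less precise because S-G2 covers only part of one half-life. Stabilization as cells progress toward S phase is the sound reading, while identifying the responsible ligase or establishing a role for phosphorylation would take perturbation experiments.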